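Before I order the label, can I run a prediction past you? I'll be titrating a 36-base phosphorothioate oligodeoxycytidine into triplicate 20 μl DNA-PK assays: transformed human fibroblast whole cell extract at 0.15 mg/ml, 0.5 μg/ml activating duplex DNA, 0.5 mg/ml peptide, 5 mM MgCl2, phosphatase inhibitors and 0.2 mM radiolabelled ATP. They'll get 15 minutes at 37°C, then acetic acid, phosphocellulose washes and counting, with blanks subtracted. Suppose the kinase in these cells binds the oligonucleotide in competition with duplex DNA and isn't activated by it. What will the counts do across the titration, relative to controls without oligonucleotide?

We're counting labelled phosphate on material that sticks to phosphocellulose, mostly the basic peptide. Other kinases can contribute, but they should mainly set a floor. If the oligonucleotide left DNA-PK alone, we'd expect an essentially flat titration.

Could it lower counts by tying up peptide or magnesium? Even at 1 µM, it brings only about 35 µM of negative charge, against roughly 250 µM peptide and 5 mM magnesium. That cannot explain a large fall at submicromolar doses.

Could the extract degrade it or soak it up? Phosphorothioates should largely survive 15 minutes, and we have only 3 µg of protein per tube. Binding to other proteins may shift the midpoint upward, but those sites will saturate. Meanwhile, we have just 10 ng of activating duplex, which the oligonucleotide matches by mass at roughly 45 nM, so we can easily put it in excess.

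So we should see counts fall with dose, from the no-oligonucleotide level down to about the level without activating DNA, giving a sigmoid on a logarithmic concentration axis with no stimulation phase. The floor will be near zero if our blanks remove DNA-independent phosphorylation. The midpoint will be an apparent potency, and adding more duplex should move it higher.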